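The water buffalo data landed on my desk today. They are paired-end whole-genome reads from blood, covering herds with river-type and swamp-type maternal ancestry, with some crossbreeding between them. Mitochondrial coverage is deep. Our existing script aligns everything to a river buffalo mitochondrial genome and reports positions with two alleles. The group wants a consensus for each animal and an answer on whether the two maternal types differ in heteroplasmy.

My main concern is that only the river animals are being measured against their own lineage. I should expect swamp animals to show extra mixed and missing sites from reference distance alone, and neither deep coverage nor stringent filters rule that out. They need a swamp reference before I trust any count.

First, I'll use the existing script just to build a coding-region tree and assign maternal lineages. Herd labels won't do, given the crossbreeding. Animals that look messy stay in for now.

Second, I'll find a complete mitochondrial genome near the root of each lineage, passing over candidates with gaps, nonsense variants, many private mutations or clusters of reversions.

Third, every buffalo gets aligned to each reference in separate, otherwise identical runs. I'll remove duplicates and retain properly paired primary alignments with mapping quality over 30. Calls will need base quality of 20 or more, at least five reads and, for mixed sites, a minor fraction of at least 0.15.

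Fourth, I'll tabulate mixed and missing coding positions and compare the references within each lineage using a paired rank test. If swamp looks worse on river and river looks worse on swamp, I have evidence of reference bias. I want that check because support for this effect rests on one mitochondrial-only pipeline without independently validated calls.

Fifth, I'll build consensuses and compare lineages using only river-on-river and swamp-on-swamp alignments. This is the step that matters most to the answer.

Last, I'll exclude consensuses whose mixed or missing counts exceed the upper quartile plus 1.5 times the interquartile range. The lineages share a limit only if their distributions agree. The heteroplasmy comparison gets reported before and after exclusion.

If an initial gap closes, I'll describe it as a likely artifact, without claiming that true heteroplasmy is equal. Whatever remains could still include nuclear copies or contamination.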